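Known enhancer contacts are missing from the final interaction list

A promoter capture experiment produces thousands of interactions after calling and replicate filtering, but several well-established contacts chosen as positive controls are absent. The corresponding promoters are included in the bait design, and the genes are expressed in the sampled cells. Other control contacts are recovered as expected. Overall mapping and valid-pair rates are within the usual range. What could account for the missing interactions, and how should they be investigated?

Most likely the contacts are in the reads but were lost at calling or replicate filtering. Good overall metrics and other recovered controls point to local problems. The quickest test is to plot raw counts from each affected bait, per replicate, alongside a successful control, and follow each contact through the pipeline to see where it disappears.

If a peak is visible, check its scores before filtering. Requiring the identical fragment to pass in every replicate discards many real contacts, because sparse counts often shift calls by several fragments, even between good replicates. Call the replicates jointly and require nearby read support in each, or match calls for the same bait within a tolerance, starting at 20 kb. The benefit varies between callers and labs, so set the tolerance from the distances between nearest calls in your own replicates. Such a match supports the region but cannot pinpoint an individual enhancer. Check also whether distance limits or removal of bait-to-bait pairs excluded them. Contacts within a few tens of kilobases often fail to stand out from the high local background.

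If the whole profile is thin, the bait probably captured poorly, as GC-rich or repetitive promoters often do. Compare its total reads with other baits, check whether the caller dropped it, and confirm that it covers the start site these cells use. Binning to 5 to 10 kb or sequencing deeper helps moderate coverage, provided duplication is low, but a failed bait needs new probes.

If the bait is well covered but there is a gap at the enhancer, check mappability and fragment length filters there. Verify that the published coordinates were converted to your genome build, and that the enhancer isn't on the baited or adjacent fragment, where it cannot be resolved.

If coverage is good and the profile is smooth, the contact may be weak or absent in these cells. Expression doesn't prove that this particular enhancer is used, so check its H3K27ac or accessibility and the cell type originally studied.

Apply any revised filter to the whole dataset, and check that distance-matched enhancer enrichment holds up, rather than tuning until the controls appear. For important unresolved cases, use Capture-C or 4C-seq, ideally from both ends.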